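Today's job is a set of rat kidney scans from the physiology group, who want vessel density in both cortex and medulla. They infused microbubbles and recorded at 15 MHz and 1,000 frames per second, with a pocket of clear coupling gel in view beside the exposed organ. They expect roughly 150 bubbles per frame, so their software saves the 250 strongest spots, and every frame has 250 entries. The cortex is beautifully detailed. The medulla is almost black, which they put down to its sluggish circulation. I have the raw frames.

Every frame has 250 entries, so the software is deciding the count. The margin above 150 is no protection, because tissue residue and noise also compete for places. Together with bright cortical bubbles, they could push out the whole medulla while leaving the cortex looking perfect.

Before accepting slow flow as the explanation, I will reconstruct with that cap removed and everything else untouched. If connected medullary vessels stand out above the scatter in the gel, processing erased them. The crowding explanation is an inference with little direct testing, so this rerun is my evidence. It will also admit false positions, which makes it unfit for measuring density.

For the numbers, I need cleaner frames before localization.

1. I will align them by phase correlation.
2. I will run singular value decomposition on blocks of about 800, discarding the tissue components up to the first inflection of the singular value curve.
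3. If tissue persists, I will add a temporal high-pass filter. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency). The usual 50 Hz costs me flow under about 2.5 mm/s, so the medulla needs a lower cutoff.
4. Provided the gel represents the noise at kidney depth, I will subtract its intensity standard deviation from all intensities.
5. I will split positive and negative temporal frequencies and process the two flow directions separately.
6. I will localize with a Gaussian point spread function, trying 3 × 3 pixels against larger kernels, with no ceiling that frames regularly hit.
7. I will pair detections by optimal assignment and require 10 consecutive frames per track.

I want nearly blank gel, distinguishable zones and believable counts that vary freely. Should the medulla stay dark, I will call it unreconstructed with these settings while I look into filtering, slice position, sensitivity and actual perfusion.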